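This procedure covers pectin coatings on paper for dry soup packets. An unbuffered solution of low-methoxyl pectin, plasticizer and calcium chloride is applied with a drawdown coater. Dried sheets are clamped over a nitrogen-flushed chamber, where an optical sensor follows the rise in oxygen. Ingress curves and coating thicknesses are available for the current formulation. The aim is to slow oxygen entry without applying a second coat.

1. Reformulate with 1.68 g anhydrous calcium propionate per gram of anhydrous chloride, or with 1.59 g calcium acetate monohydrate. Both preserve the calcium dose. Chloride leaves the liquid near pH 3.5, where pectin is only half ionized. The weakly basic salts favor a tighter oxygen barrier, probably by making more carboxylates available for crosslinking.
2. Feed the dissolved salt slowly into the hot, vigorously stirred pectin to avoid local gelling.
3. Cool and read the pH. Expect about 4.4–4.8, which shows that most binding sites are now ionized.
4. Check the spreading and adjust the coater, because viscosity may be up to twice as high. Dry at 40 °C and reject sheets with pinholes, since leaks would hide any improvement.
5. Run replicate sheets alongside chloride controls on the same paper at the packet's service humidity. Experience elsewhere is mixed, and the evidence comes from dry, free-standing films, so this check is required.
6. Convert the ingress rates to permeance and multiply by coating thickness. Otherwise, a heavier deposit could be mistaken for a better material.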